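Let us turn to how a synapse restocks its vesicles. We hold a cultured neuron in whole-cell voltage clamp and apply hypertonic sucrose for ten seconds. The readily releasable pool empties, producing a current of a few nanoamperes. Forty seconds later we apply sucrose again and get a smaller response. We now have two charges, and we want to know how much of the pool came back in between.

Notice that the second response comes through a patch that has already endured sucrose. That exposure can raise access resistance, perhaps twofold, although the size is poorly established. Large currents then lose driving force, and recovery looks too low.

So measure the resistance about 100 ms before each application: step down by 5 mV and divide that voltage by the peak capacitive current. Report both values. Treat the uncorrected charge ratio as relative recovery, suitable for comparing groups with similar resistance changes and current sizes, because it may understate the fraction refilled.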